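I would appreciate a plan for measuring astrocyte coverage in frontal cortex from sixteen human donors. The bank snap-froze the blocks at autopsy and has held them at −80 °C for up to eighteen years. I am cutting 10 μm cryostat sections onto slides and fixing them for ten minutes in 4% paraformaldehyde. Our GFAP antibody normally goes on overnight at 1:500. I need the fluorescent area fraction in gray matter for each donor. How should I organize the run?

A hasty area measurement would count lipofuscin as GFAP and overstate coverage, particularly in older donors, so include controls for that pigment. Your overnight incubation is appropriate.

Archived brain can need longer treatment when it has spent years in fixative and is stained as 50–100 μm sections. Labeling may then be weak or confined to the surfaces, and one or two additional 72-hour rounds of fresh primary often recover it. Your blocks spent those years frozen. Thin sections fixed for ten minutes present no comparable barrier, so follow the ordinary procedure.

1. Assign coded labels to the slides and stain all donors together if possible. Include a no-primary slide for each donor and one known positive section.
2. Let the sections dry onto the slides, fix for ten minutes as planned, and rinse three times for five minutes in phosphate-buffered saline.
3. Block for one hour in buffer containing 0.1% Triton X-100 and 5% normal serum from the secondary antibody's host species.
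4. Apply GFAP antibody once at 1:500 and leave it overnight at 4 °C in a humid chamber.
5. Wash three times, then apply fluorescent secondary for one hour at room temperature in the dark.
6. Wash again, counterstain with DAPI and coverslip in antifade medium.
7. Confirm that the positive section shows branching astrocytes. Sample gray matter fields systematically from a random start, keeping exposure constant and avoiding saturation. Record an unused channel as well, since lipofuscin fluoresces across several channels.
8. Set a threshold using the no-primary slides, and mask pigment, folds and tears by the same rule for everyone.
9. Divide GFAP-positive area by the tissue area analyzed, and average the fields to obtain one value per donor.

If the controls behave as expected, you can report those values after this routine two-day stain.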